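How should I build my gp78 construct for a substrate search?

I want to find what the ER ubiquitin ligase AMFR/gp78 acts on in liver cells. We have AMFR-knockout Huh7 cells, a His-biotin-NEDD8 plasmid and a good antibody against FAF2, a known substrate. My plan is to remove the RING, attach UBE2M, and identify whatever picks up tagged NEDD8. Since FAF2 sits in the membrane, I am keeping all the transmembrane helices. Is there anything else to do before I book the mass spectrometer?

Yes, clone two short cytosolic fusions as well. AMFR lacking only its RING can be expressed as a UBE2M fusion and still transfer almost no NEDD8. Its small ubiquitin-binding CUE domain can support labeling even of FAF2, so a substrate in the membrane does not oblige you to put the fusion there.

1. Make three RING-free UBE2M fusions in parallel: CUE alone, CUE through the E2-binding G2BR region, and your planned deletion. If you can afford only one, make CUE through G2BR.
2. Express each with tagged NEDD8 in your knockout cells, using unfused AMFR as the baseline.
3. Blot lysates for the fusion. This tells you only that it is present.
4. Test activity twice. Blot for total NEDD8 conjugates, then pull down the tagged proteins and blot for modified FAF2. Drop any construct that fails either test, however natural its architecture.
5. Take two active fusions, if you have them, through nickel purification, streptavidin purification and mass spectrometry. Boundaries can change yield considerably, and the longer list need not be the more specific one.
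6. Look for familiar proteins such as FAF2, BAG6 and AMFR itself. Include unfused UBE2M and a binding-defective fragment as controls, since CUE might also catch proteins ubiquitinated by other ligases.
7. Confirm candidates with intact AMFR by endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after raising or lowering the ligase.

Compact fusions may give UBE2M better access to substrates or its E1, but that is unproven. The preference for them rests on qualitative evidence for this one ligase and one substrate, which is why your own pilot should decide. Their false-positive rate is unknown, and they may miss proteins recognized within the bilayer.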